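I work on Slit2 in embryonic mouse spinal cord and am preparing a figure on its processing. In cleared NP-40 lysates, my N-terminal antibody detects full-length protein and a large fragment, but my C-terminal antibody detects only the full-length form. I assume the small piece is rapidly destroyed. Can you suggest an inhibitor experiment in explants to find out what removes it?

Find out whether that piece reaches your gel before buying inhibitors. The N-terminal fragment indicates cleavage, but its partner could be in material you discard. Its absence measures neither turnover nor cutting.

In fly embryos, Slit's C-terminal fragment is clear at about 80 kDa in some labs, yet elsewhere is scarcely seen until collagenase exposes it at about 40 kDa. The difference is unexplained and evidence for matrix binding is thin, so test this directly in mouse.

1. Examine the entire lane, including those sizes and your predicted fragment mass.
2. Blot a hot SDS extract of the NP-40 pellet.
3. Gently dissociate fresh cords, collect the cells and blot the medium. Tubulin there suggests cell damage.
4. Divide the washed cells into two 20 µL portions in PBS. As a starting condition, give one 2 µL of 10 mg/mL type VII collagenase, and leave both for 20 minutes at room temperature.
5. Spin at 4,000 × g for seven minutes and blot supernatants and lysed pellets.
6. Digest soluble full-length Slit2 to check for enzyme-made fragments.

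Release by digestion would support retention, although degradation could also occur.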